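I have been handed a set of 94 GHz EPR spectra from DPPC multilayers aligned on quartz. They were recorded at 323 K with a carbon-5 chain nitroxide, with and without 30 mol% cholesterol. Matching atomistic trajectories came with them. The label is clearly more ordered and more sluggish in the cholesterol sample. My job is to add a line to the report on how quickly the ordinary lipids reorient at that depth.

These spectra arise from the nitroxide alone, whatever the field. In fluid DPPC simulations, cholesterol can slow it twofold while host segments gain order with little change in correlation time. A cone model with fixed diffusion would wrongly speed them up.

So I'll take u as the normalised cross product of the host's two C–H bonds at sn-2 carbon 5. I'll fit ⟨P2(u(0)·u(t))⟩ with two exponentials above a plateau S², reporting S and the amplitude-weighted time separately. Other labs' findings are mixed, so I must check both of our compositions myself.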